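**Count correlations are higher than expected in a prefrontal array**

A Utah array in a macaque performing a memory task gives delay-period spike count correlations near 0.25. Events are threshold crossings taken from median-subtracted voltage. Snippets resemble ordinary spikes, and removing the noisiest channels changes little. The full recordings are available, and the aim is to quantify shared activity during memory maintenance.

**Possible cause.** Background voltage common to groups of electrodes escapes median subtraction and triggers simultaneous events, even across 400 μm. Ordinary snippets do not rule this out.

**Test.** Calculate how often one channel's events fall within ±0.5 ms of another's. Suspect contamination if many pairs exceed the second channel's rate multiplied by 1 ms.

**Remedy.** Whiten spatially, then detect again.

1. Take the live channels, high-passed at 300 Hz and median-subtracted, as X.
2. Factor their covariance into EΛEᵀ and set W = E(Λ + εI)^(−1/2)Eᵀ, where ε is a small regularizer.
3. Locate excursions over 3σ in WX. Refit W on X with these omitted, so that spikes do not shape the background estimate.
4. Transform all of X and begin with a threshold of −6 background σ. Reject events beyond 20σ, and retain only the lower minimum within 0.2 ms.

**Confirm.** This remedy has had little validation. Look for fewer coincidences at each distance with rates preserved, and match rates otherwise. Drift and multiunit pooling may still elevate correlations, and true submillisecond synchrony may be altered.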